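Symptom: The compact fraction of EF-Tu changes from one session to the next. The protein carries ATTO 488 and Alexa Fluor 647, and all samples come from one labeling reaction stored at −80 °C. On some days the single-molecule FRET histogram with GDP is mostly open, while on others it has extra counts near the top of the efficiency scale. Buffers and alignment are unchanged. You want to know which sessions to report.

High FRET does not always mean compact protein. Freezing and thawing labeled EF-Tu can create a population at E = 0.9–1, even with flash-freezing in 25% glycerol. It can merge with a real compact peak near 0.8, so averaging the sessions would build it into your answer.

The main remedy is to label a small new batch just before your microscope time. Keep it on ice in the dark and measure it promptly, without freezing it.

Incubate 0.5–1 µM protein with 10 mM GDP for two hours at 37 °C, since measuring immediately also raises the compact fraction. Dilute to 50–100 pM in buffer containing 1 mM GDP and 0.1 mg/mL BSA. Record replicates, select doubly labeled molecules, and calculate the fraction above 0.9.

Use this reference to judge earlier sessions and every backup you thaw. Replace samples whose excess is larger than the variation among fresh replicates. One passing tube does not clear the others. The artifact's cause and frequency are not established, so rely on these checks.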